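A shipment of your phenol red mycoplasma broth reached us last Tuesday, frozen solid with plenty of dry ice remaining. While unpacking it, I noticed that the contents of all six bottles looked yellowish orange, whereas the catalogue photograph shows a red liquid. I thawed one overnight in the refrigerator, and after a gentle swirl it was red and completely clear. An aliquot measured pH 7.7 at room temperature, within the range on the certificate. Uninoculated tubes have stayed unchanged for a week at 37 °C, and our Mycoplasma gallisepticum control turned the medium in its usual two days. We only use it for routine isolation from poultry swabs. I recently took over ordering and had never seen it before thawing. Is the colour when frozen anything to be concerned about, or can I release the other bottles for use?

You can release the other bottles. Phenol red media commonly look yellow or orange when frozen, and the catalogue photograph shows the broth as a liquid.

As ice forms, salts become concentrated in the remaining liquid and some buffer components crystallise, which can temporarily lower the pH and change the indicator's colour. This reverses on thawing and mixing, just as you saw. Your bottle came back red and clear, its pH is within specification, the uninoculated tubes are unchanged and your M. gallisepticum control grew on time. Those checks cover what matters for routine isolation, so there is no need to repeat them on each bottle from the same lot.

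Keep the remaining five frozen at the temperature on the label and thaw them in the refrigerator as needed. Swirl each thoroughly before dispensing, because the components separate into layers during freezing and thawing. If you use a bottle slowly, divide it into sterile working volumes at the first thaw to avoid repeated freezing.

It's worth adding "yellow-orange when frozen, red after thawing" to your receiving notes, along with the lot number and these results, so that the next person to unpack a delivery knows what to expect.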